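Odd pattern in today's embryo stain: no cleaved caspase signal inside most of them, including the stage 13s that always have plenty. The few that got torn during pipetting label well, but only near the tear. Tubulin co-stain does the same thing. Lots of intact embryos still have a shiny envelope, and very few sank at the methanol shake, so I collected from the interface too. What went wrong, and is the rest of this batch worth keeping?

Your devitellinization almost certainly failed. The shiny envelope is the vitelline membrane, which keeps antibodies out, so only torn embryos label. Tubulin behaving the same way confirms an access problem. Devitellinized embryos sink in methanol, so collecting from the interface brought along the failures.

The likeliest cause is a weak methanol shock, from leftover aqueous fix, wet methanol or gentle shaking. Remove all of the lower aqueous layer, keep the heptane, add at least an equal volume of fresh methanol, and immediately shake hard for 30 to 60 seconds. Next is incomplete dechorionation, especially if you can still see dorsal appendages or a dull white coat. Use fresh 50% bleach for 2 to 3 minutes, check under the scope and rinse well. Overfixation can also make the membrane stick, so aim for 20 minutes in 4% formaldehyde with an equal volume of heptane, shaking enough to mix the phases.

The batch is worth keeping, since the torn embryos show that the antigens survived, but don't score it as it stands. You can take an aliquot back through methanol and repeat the heptane and methanol shake, though second attempts often yield little. Hand peeling is more dependable. Stick the embryos on double-sided tape, cover with PBS, nick the membrane with a fine needle and nudge them out. Peel 20 or so, reblock, and repeat both primary and secondary. If tubulin labels throughout and the stage 13s have their usual caspase signal, peel as many as you need. For large numbers or quantification, a fresh collection will be quicker and more consistent.

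Next time, take only the sinkers and wash them three times in methanol. Most should drop within a minute, so if they don't, replace the methanol and shake again before committing any antibody.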